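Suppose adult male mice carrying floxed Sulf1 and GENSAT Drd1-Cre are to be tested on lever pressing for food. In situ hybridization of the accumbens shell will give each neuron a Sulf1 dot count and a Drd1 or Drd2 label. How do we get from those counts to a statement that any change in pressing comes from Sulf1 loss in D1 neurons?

A cell's dots are the sum of true signal and background. For each cell type, germline nulls give the mean background, N. Cre-negative controls give background plus normal expression, C. If conditional mice average K, the fraction of signal retained is approximately

R = (K − N) / (C − N).

N need not be zero. With a weak probe overhanging retained exons, roughly a fifth of null cells can pass a one-dot rule. If controls and nulls overlap, the denominator is unreliable and the assay needs improving.

Selective loss means R is near zero in D1 cells and near one in D2 cells. Checking only D1 cells silently assumes the second condition, and here it fails: most shell D2 neurons also drop below threshold. Developmental Cre activity or downregulation of an intact gene could each lower R. Neither is established, and dots cannot distinguish them.

Therefore, co-label the deleted exons and both markers in three mice of each genotype, process them together, count blind, and calculate R for each population. If both values fall, withhold the D1-only statement.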